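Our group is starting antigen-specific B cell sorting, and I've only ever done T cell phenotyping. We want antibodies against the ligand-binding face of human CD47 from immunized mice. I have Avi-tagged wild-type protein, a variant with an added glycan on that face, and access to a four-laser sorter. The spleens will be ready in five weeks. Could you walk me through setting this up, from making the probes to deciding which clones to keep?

I'd sort single class-switched B cells that bind wild-type CD47 in two colors but miss the glycan variant, then screen their antibodies for SIRPα blocking.

- In week one, biotinylate with BirA, remove free biotin and confirm by streptavidin gel shift. The variant needs an Avi tag too. Check that SIRPα binds only wild type and that a nonblocker such as 2D3 binds both. Tags belong at the C terminus, since CD47's N-terminal pyroglutamate contributes to ligand binding.

- In week two, make tetramers at 4:1 antigen to streptavidin by moles, adding streptavidin in five portions ten minutes apart. Use PE and APC for wild type, BV421 for the variant, and a fourth color for an irrelevant protein with matching tags.

- In weeks three and four, titrate probes around 1 to 10 nM, using antibody-coated beads as positives and naive splenocytes for background. Rehearse sorting through to PCR, the step most likely to fail.

- On sort day, use fresh tetramers, quenched separately with free biotin before mixing. Fc block and stain for 30 minutes on ice. Gate live singlets that are CD19 positive and negative for CD3, F4/80, Gr-1, IgM, IgD and decoy, then apply your probe gates. Targets are rare, so enrich B cells by negative selection, avoiding anti-CD43 kits that can remove activated cells.

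- Index sort two to four 96-well plates into lysis buffer with RNase inhibitor, spin and freeze on dry ice. Recover heavy and kappa chains by nested RT-PCR, then express 30 to 50 pairs from different lineages.

Keep clones that bind CD47-positive cells but not knockouts, block SIRPα and run cleanly on size exclusion. Rank them by potency and diversity, and test hemagglutination if therapy is the goal.

If few cells miss the variant completely, take those with reduced binding too, since one glycan won't cover every blocking epitope. Freeze spare splenocytes so you can sort again.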